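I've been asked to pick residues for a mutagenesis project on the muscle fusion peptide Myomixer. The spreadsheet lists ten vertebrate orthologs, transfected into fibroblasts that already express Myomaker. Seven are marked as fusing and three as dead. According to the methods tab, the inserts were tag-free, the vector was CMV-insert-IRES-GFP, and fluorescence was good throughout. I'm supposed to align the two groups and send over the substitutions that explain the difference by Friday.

My residue list depends entirely on those three being dead. Could they just be weak? A trailing IRES-GFP can conceal modest fusion activity while the cells glow normally, and I'd then be explaining a complete loss that never occurred. I don't know whether Myomixer is susceptible, so I need a direct comparison.

I'll request all ten as untagged ORFs expressed alone in one backbone, scored alongside the originals and empty vector. Tagging the current plasmids would only add another uncertainty. I'll group the sequences by the reporter-free results and choose substitutions afterward.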